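Why might collecting more data leave you more mistaken? In repetitive plant genomes, reads from stretches absent in the reference get aligned to related repeats. The differences are reported as variants, and sequencing deeper can make accuracy worse, since it supplies more reads that have no correct home.

Or take daily pictures of nerve terminals in developing mouse cortex. Their fluorescent markers wander between sessions, so a spot that merely shifted is recorded as one disappearing and another forming. In both fields, plentiful ordinary material is imperfectly matched, and the failures are counted as discoveries.

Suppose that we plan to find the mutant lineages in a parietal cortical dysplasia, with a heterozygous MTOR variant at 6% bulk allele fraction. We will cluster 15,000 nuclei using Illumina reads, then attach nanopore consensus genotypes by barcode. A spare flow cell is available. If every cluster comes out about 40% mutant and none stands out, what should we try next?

Our ordinary material is the normal nuclei, and a mutant molecule wrongly credited to one resembles the misplaced read or the shifted spot. We should see about 6–12% mutants overall, so 40% suggests that we are inventing carriers. PCR chimeras and tag errors are plausible sources, although unproven, and another flow cell might simply reread them. Neither a closer reference nor faster imaging has an obvious counterpart here, but we do have a second record of the molecules.

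Barcode matching and consensus are not enough to establish a lineage. Extract the barcode and unique molecular identifier pairs from the Illumina MTOR reads, and genotype again using only long reads that match a pair. This sacrifices real molecules, so leave thinly covered types unresolved. Determine carrier types from these strict calls. Only within those types should you use the permissive calls to compare expression, checking that both sets agree in direction. If mutant microglia persist, remember that labs disagree about them, and check DNA before throwing them out.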